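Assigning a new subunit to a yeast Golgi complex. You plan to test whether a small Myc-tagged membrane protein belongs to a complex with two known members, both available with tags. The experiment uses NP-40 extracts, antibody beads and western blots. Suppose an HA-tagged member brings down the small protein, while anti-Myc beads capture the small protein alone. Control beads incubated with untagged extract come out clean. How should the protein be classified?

**Interpretation.** The blank lane cannot exclude it. Genuine subunits of the ER membrane protein complex in insect-stage *Trypanosoma brucei* frequently fail the reverse pull-down. Should that apply in yeast, demanding both directions would cost you a member. Labs report differing outcomes, so calibrate with your known pair.

**Action.** Split a mild digitonin extract between pull-downs in each direction and a native gel, which keeps complexes assembled. Ignore bands shared with untagged cells, and confirm that an unrelated protein stays off the beads. If the known members run together yet precipitate one way, stop requiring reciprocity. If they precipitate both ways, also remove one and follow the candidate. Loss of its native band, with the protein still present on a denaturing blot, supports membership.

Run the candidate alongside a known member. If its band is absent, step the detergent concentration down before changing tags. Human complex IV, for example, retains NDUFA4 at 0.08% dodecyl maltoside or less but can shed it at higher concentrations.

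**"Can I count on the gel working for my protein?"** No. It shows all the subunits of that trypanosome complex together, but it cannot decide membership if yours disintegrates even in mild detergent. Your known pair will reveal that. If the complex holds and the candidate repeatedly runs with it, combine that with your specific pull-down and call it a subunit.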